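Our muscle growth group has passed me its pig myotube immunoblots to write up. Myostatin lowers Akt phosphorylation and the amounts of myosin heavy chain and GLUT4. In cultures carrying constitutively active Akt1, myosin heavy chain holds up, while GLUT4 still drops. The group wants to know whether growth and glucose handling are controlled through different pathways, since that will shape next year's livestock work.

My first thought is to put GLUT4 outside Akt signaling, but we replaced only Akt1. Muscle also makes Akt2, which may still be suppressed. If Akt2 maintains GLUT4, I would get exactly these blots, however often I repeated them.

I need to confirm which isoforms are present and inhibited. Then my priority is to silence them one at a time, check that each reagent spares the other pig isoforms, and probe both proteins in the same lysates. If nothing changes, I will silence them together.

I will also see whether two different pan-Akt inhibitors lower GLUT4 without myostatin. To test the shared upstream route, I will deplete the receptor and then Smad2/3 during treatment, asking whether Akt phosphorylation and GLUT4 both recover. Smads have other targets, so that is only supporting evidence.

Should everything point to Akt2, I will try its active form against myostatin. I cannot borrow isoform assignments from mice. For now, I will write that Akt1 alone did not restore GLUT4 and that the family's role remains unresolved.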